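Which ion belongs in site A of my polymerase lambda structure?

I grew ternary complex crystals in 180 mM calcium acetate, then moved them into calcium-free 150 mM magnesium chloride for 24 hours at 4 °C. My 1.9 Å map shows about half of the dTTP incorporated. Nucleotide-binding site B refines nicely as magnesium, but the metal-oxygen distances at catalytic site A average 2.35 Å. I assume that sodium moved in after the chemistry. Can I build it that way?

Best answer: Test a calcium/magnesium mixture first. Calcium can still fill roughly 70-80% of site A after such a soak, and its distances resemble sodium's. Site B can exchange separately, and product accumulates over time, so neither identifies site A's ion at freezing.

Start at 0.7 calcium and 0.3 magnesium. Refine occupancies summing to at most one, with B-factors near those of the coordinating atoms, then repeat from other values. That starting ratio rests on limited evidence, so look for calcium's anomalous peak. Accept sodium only if no excess scattering remains.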